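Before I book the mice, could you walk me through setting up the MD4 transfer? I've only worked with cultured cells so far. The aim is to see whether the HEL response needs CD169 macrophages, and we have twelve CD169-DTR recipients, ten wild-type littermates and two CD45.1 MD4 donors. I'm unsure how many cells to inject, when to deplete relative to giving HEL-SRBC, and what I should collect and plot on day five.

I'd transfer 200,000 HEL-binding B cells intravenously on day −1, then 2 × 10⁸ HEL-SRBC intravenously on day 0. Give diphtheria toxin, around 10 ng/g intraperitoneally, on days −3, −1 and +2, piloting your lot first. Split each genotype equally between toxin and saline, and confirm recipients are CD45.2.

Pool both donor spleens through a 70 µm strainer, enrich B cells by negative selection and measure the HEL-binding fraction. Keep them cold, and have someone experienced inject 200 µl in PBS.

On day five, collect serum for anti-HEL IgMa (MD4 cells don't switch) and weigh each spleen, freezing a weighed piece to confirm CD169 depletion. Plot total CD45.1+ B cells, GL7+ Fas+ donor cells and CD138+ donor plasmablasts per spleen. A drop confined to toxin-treated DTR mice supports your hypothesis.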